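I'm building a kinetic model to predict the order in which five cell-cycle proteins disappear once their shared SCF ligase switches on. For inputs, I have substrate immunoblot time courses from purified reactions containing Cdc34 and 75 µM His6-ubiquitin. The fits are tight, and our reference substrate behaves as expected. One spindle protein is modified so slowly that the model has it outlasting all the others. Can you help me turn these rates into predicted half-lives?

Remeasure the inputs before converting them. Your late-surviving protein might just be sensitive to the His6 on ubiquitin, which can slow one substrate markedly without affecting the reference. Neither tight fits nor normalisation would remove that error, and it could reverse your predicted order.

1. Assay the spindle protein and reference with tagged and untagged ubiquitin in parallel, changing nothing else. A gain confined to the spindle protein reveals bias, whereas comparable gains suggest a general reagent defect. With no gain, investigate its folding, binding, priming and E2 requirements.
2. Collect untagged time courses for all five proteins, including ligase-free controls.
3. Quantify each unmodified band, U, below saturation. Feed the model the initial ligase-dependent slopes of 1 − U(t)/U(0).
4. Where loss is first order with rate constant k, calculate the half-time as ln(2)/k.

Don't rescale the old rates, since the tag effect is sparsely documented and has no established size. These half-times also describe modification in a tube, so test the predicted order of degradation in cells.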